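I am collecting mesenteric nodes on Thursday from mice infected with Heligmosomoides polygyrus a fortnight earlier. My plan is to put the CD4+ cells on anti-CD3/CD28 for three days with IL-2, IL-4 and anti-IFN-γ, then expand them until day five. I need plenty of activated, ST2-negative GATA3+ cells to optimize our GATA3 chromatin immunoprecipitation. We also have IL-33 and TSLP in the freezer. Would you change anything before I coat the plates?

I would keep your plan. Coated plates work against you when the aim is to turn infection-primed Th2 cells into ST2+, amphiregulin-secreting cells like those in tissue. For that purpose you would use only IL-2 and IL-33, since anti-CD3/CD28 cuts both the share and the count of such cells. You want activated ST2-negative cells, however, and conventional polarization of this material produces just those.

Coat at your usual antibody concentrations and add IL-2, IL-4 and anti-IFN-γ from the start. After three days, transfer the cells to fresh wells with IL-2 and IL-4, splitting them as they become crowded. The IL-33 and TSLP can stay frozen.

Before fixing on day five, count the cells and stain an aliquot for viability, CD4, GATA3, FOXP3 and ST2. You should see abundant GATA3 with very little ST2. Remove dead cells if necessary, then crosslink equal aliquots so that your sonication and antibody conditions are comparable. Include input chromatin and an IgG control as you normally would.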